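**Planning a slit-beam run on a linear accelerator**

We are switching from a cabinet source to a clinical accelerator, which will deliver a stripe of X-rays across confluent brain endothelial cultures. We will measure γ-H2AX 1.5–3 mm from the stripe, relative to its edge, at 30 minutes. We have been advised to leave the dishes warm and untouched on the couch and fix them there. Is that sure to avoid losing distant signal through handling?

**What happens otherwise:** When these cultures are moved before fixation, counts decline more sharply away from the edge than they do in still dishes. The profile then understates early spread. Sending unirradiated controls on the same trip corrects background staining but leaves that loss in place.

**Whether the advice works:** Yes. The loss comes with moving dishes between exposure and fixation, and a dish that stays on the couch is spared it, whatever the underlying mechanism. Your cells, distance and endpoint are the ones for which the effect is known. A heated transport box is an unproven substitute, since the dish still moves.

**What to do:**

1. Book the room for the whole wait, and arrange to handle fixative there.
2. Put the dishes on a warmed stage in CO2-independent medium, finish aligning them, and let them settle.
3. Irradiate, and leave both dish and couch stationary for 30 minutes.
4. Fix on the couch, handling the controls likewise, and only then take the dishes away for staining.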